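On a quick reading, I'd have credited peroxide with all the antibacterial activity that honey loses to catalase, the enzyme that destroys peroxide. But catalase can also weaken another antibacterial ingredient, methylglyoxal, possibly by binding it, which inflates peroxide's share.

Cellular recycling assays have similar trouble. People count fluorescent spots that accumulate when a drug stops their breakdown, yet long exposures can shift counts even in mutants that cannot recycle. Both subtractions collect an unintended effect.

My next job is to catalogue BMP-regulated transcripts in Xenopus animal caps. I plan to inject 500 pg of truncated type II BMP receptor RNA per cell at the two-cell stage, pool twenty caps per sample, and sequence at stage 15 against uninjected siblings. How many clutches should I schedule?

This is another single-blocker subtraction, and replication would only reproduce any side effect. My methylglyoxal is Activin/Nodal–Smad2 signaling, which this receptor can suppress before BMP is fully blocked. Losing both promotes retinal fate in caps, so my catalogue could gain eye genes under the wrong heading.

Reports vary, so I'll schedule three pilot clutches before committing any to sequencing. Each gets uninjected controls and 30–500 pg per cell, blotted for phospho-Smad1/5/8, phospho-Smad2 and their totals. My ceiling is the last dose with normal phospho-Smad2. If nothing up to that ceiling inhibits BMP, I'll switch inhibitors or label the catalogue as dual inhibition.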